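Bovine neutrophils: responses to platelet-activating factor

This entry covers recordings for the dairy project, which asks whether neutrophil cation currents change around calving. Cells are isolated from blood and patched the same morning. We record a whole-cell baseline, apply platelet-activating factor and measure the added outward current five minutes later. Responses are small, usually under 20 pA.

Keep 100 µM NPPB in the bath from before break-in until recording ends. Dialysis can turn on the volume-regulated anion current despite a mildly hypertonic bath, and gluconate passes through the channel. Without block, its growth could be scored as an agonist response.

1. Test NPPB on the response in amphotericin perforated patch, because blockers can affect cation channels. If it interferes, collect your data in perforated patch without it, since that configuration largely avoids the anion current.
2. Replace most chloride on both sides with gluconate to reduce the current needing block.
3. Keep pipette ionic strength near 150 mM, using ½Σcz² for concentrations c and charges z. Substituting sugar for salt can multiply the anion current severalfold.
4. Suppress proton current with 100 µM free Zn²⁺. Raise total zinc and calcium, because gluconate binds both.
5. Run full-length pilots without agonist, as this advice rests on limited mouse and human evidence. Finish by restoring bath chloride, with free divalents matched and junction potentials corrected. More outward current means anion channels remain unblocked.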